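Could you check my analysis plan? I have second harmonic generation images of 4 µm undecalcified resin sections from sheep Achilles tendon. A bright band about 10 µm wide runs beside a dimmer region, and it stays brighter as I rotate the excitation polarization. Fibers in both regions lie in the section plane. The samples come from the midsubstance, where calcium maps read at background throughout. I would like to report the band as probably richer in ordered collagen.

Second harmonic light arises from ordered collagen and generally strengthens with its amount and alignment. Brightness ranks fibril content backwards at forming surfaces in thin, undecalcified bone sections, where fibril-poor deep osteoid can outshine mature bone, possibly because mineral attenuates the signal. Your fields contain neither mineral nor a forming bone surface, so your ordinary reading is appropriate. Subtract background, average each region over the polarization angles, and compare them within unsaturated frames. Repeat across animals, and report the band as consistent with more abundant or better aligned collagen.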